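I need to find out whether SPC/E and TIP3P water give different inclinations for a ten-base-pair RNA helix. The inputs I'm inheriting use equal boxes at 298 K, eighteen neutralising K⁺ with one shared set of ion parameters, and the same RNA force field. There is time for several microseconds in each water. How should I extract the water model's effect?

Changing one model component often brings in an unannounced partner, whose effect gets misassigned. Usually SPC/E arrives with its own K⁺, which binds RNA more and probably supplies most of the extra inclination. Separating them then takes ion swaps and binding counts.

That requires the ion parameters to differ, though, and mine are identical. Even a change in ion binding would now be a consequence of changing the water.

A direct comparison will do. I'll run three independent microseconds in each, discard equilibration, and average inclination over the central six pairs. Then I'll report the difference, with its replicate uncertainty, as the water effect for this ion set.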